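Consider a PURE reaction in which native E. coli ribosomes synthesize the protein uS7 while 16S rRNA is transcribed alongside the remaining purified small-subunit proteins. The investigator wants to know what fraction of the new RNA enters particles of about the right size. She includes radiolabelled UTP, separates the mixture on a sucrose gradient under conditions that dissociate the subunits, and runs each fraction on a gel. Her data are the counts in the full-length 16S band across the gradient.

Native ribosomes confound assembly assays when the readout is translation, since they may read a reporter intended for new subunits. Such leak varies among laboratories, from undetectable to roughly 10%, so a published orthogonal Shine–Dalgarno site needs testing locally against native ribosomes. If they fail to ignore it, complementing the standard site and its 16S partner is one remedy.

Here, however, the readout is radioactivity, and native 16S is unlabelled. The ordinary calculation applies: subtract background, then divide the 16S counts in the 30S peak by those in the whole gradient.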